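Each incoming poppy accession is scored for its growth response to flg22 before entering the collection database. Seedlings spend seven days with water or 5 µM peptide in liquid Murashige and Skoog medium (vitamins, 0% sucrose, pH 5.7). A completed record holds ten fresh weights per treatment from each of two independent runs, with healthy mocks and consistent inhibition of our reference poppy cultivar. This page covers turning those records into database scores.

Score the weights directly by the standard calculation. A medium-related false negative is a concern when poppy is treated in 1% sucrose, which can hide inhibition even though an Arabidopsis control responds. These wells contain no sucrose, so that concern does not apply and no further medium comparison is needed.

1. Group the weights by accession and run, because seedling size varies with both.
2. Calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). Using the accession's own mock prevents naturally small seedlings from being scored as responsive.
3. Enter both run values and their average, so that users can judge repeatability.
4. Compare each score with the reference cultivar from the same run. A reduction of around a quarter is ordinary for poppy, although it would look modest in Arabidopsis.
5. Record an absent effect as no detectable growth inhibition. Reserve the word insensitive until the reactive oxygen burst has also been checked, because weight captures only one part of the response.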